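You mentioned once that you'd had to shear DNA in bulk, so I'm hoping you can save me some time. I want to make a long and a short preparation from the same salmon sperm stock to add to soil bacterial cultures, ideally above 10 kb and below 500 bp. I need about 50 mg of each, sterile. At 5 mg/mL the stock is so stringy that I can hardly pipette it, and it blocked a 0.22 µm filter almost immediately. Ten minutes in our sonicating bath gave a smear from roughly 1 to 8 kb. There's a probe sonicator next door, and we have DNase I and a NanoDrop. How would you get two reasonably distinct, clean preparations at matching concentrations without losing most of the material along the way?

I haven't sheared DNA myself, but I'd leave the long preparation unsonicated, probe sonicate the short one, and sterilise the long one with ethanol. First run the untreated stock on a 0.7% gel, because some salmon sperm DNA is already mostly below 10 kb. If yours is, buy a high molecular weight grade.

1. Start with about 75 mg per preparation to allow for losses. Dilute to 1 to 2 mg/mL in TE and rock overnight at 4 °C, using wide-bore tips for the long DNA.

2. Sonicate the short portion on ice in 10 to 20 mL batches, starting around 30% amplitude, 15 seconds on and 30 off. Keep the tip submerged to avoid foaming. Check on a 1.5% gel every two minutes of sonication, expecting perhaps 5 to 15 minutes to get mostly below 500 bp. It should then pass through a 0.22 µm PES filter.

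3. Precipitate both with 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 volumes of ethanol. Spool the long DNA onto a sterile rod. Chill the short DNA overnight and spin at about 12,000 g for 30 minutes.

4. Wash both twice in 70% ethanol, dry briefly in a sterile hood, and dissolve in the same sterile, EDTA-free buffer. Allow the long DNA a day or two, and don't overdry it.

5. Measure triplicate 1:20 dilutions on the NanoDrop, since viscous DNA samples unevenly, and match both at about 1 mg/mL. Look for an A260/A280 near 1.8, and check the final sizes side by side.

6. Incubate an aliquot of each in your culture medium for several days. Ethanol doesn't kill spores, so this check matters. If the long DNA fails, try filtering at about 0.1 mg/mL, then reprecipitate and recheck its size.

Keep DNase I as the fallback if sonication stalls. It needs a pilot time course and thorough inactivation, and any carryover could affect your cultures.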